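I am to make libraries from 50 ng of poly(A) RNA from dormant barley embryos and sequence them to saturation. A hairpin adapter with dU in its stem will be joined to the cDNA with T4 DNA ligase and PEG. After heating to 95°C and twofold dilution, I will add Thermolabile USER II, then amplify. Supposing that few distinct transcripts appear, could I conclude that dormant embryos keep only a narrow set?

Most people would ask about read depth, but sequencing to saturation answers that.

What bothers me is that one reaction becomes the medium for the next. Whatever travels with a sample can suppress the chemistry that detects it, and the scarcest targets are the first to disappear. Sheep nasal swabs behave this way: their DNA extracts can inhibit PCR so badly that a carrier tests negative until the extract is diluted.

My equivalent of that extract is the finished ligation, and my false negatives would be rare transcripts whose hairpins never opened and so barely amplified. I could mistake lost molecules for a narrow repertoire, so the conclusion would not follow.

In this heated mixture, USER II opens only about 10% of ligated product. Why is unknown, and its near-complete cutting of free adapter in ligation buffer is no reassurance. In fresh buffer after cleanup, I can expect about 85%, for a column loss near 10%.

I will keep the stem dU, which cleaves better than a loop dU. I will bring the cooled 20 µL ligation to 50 µL, purify it on an RNA Clean & Concentrator column, and elute in 16 µL water. Then I will add 2 µL each of 10× CutSmart and USER II, incubate for 15 minutes at 37°C, and column-purify again before amplifying.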